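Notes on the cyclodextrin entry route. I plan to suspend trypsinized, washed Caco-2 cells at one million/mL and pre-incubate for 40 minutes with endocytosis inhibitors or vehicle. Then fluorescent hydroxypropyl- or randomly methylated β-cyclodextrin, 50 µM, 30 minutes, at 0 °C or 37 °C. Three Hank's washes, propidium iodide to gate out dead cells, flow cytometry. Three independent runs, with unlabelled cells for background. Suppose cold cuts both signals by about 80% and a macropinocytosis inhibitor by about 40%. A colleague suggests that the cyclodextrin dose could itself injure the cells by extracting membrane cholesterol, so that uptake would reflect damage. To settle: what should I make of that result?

Cyclodextrins are large and hydrophilic, so they cross intact membranes poorly and enter mainly with engulfed fluid, a process that stops in the cold. They do extract cholesterol, especially the methylated form, but this depends steeply on concentration. Deliberate depletion takes roughly 5 to 10 mM for 30 to 60 minutes. My 50 µM is 100 to 200 times lower, so it should remove too little in half an hour to injure the cells. Any cells leaky enough to admit cyclodextrin would also admit the smaller propidium iodide and be gated out. Damage is not a credible explanation here.

I will read the result as endocytosis. The 80% fall in the cold indicates that most of the background-subtracted signal is temperature-dependent uptake, with the remainder probably surface-bound. The 40% fall with the inhibitor suggests that macropinocytosis carries about half of that uptake, with the rest reflecting other endocytic routes or incomplete inhibition. Both derivatives behave alike, and the dose can stay at 50 µM.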